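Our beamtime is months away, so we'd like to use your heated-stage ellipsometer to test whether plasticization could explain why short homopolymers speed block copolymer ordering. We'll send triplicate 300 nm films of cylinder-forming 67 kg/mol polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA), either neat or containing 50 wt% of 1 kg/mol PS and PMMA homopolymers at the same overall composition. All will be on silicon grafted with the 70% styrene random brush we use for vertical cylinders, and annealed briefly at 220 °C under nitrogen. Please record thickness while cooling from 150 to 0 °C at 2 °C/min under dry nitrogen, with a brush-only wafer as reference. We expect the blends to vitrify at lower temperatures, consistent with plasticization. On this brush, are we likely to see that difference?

The first thing to establish is how large the shift should be. Your neat copolymer should vitrify around 100 to 120 °C, while 1 kg/mol homopolymers should do so roughly between 0 and 50 °C, depending on end groups and tacticity. Taking 380 K and 300 K in equal weights, the Fox relation gives about 335 K, a drop of 45 degrees. Chains this short should mix throughout their matching domains, so the question is whether enough of them stay there.

The brush could absorb some, since short chains readily penetrate a grafted layer. However, each blend contains the equivalent of 150 nm of homopolymer, and such a brush is typically 5 to 10 nm thick. Even if it took up its own volume, the homopolymer fraction would only fall from 50% to about 48%. Any slowing of chains near the substrate should likewise involve just a few percent of the film.

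Evaporation at 220 °C is another way to lose them. With diffusion through a few millimetres of nitrogen, removing that much material in several minutes would take a vapour pressure of order one pascal. The shortest oligomers may reach that, but chains near ten units should be far below it. A brief anneal should therefore mainly trim the light end of the distribution. Even losing a third of the additive would leave 40 wt%, and a shift of tens of degrees.

As for the measurement, a 300 nm film should contract by about 0.2 nm per degree as a melt and less than half that as a glass, which is easily resolved. The PS and PMMA transitions may merge into one broad bend, but cooling from 150 to 0 °C should leave a baseline on both sides.

I therefore expect the blends to vitrify clearly lower on this brush, probably by 30 to 50 °C, which would be consistent with plasticization. Please send the films as planned.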